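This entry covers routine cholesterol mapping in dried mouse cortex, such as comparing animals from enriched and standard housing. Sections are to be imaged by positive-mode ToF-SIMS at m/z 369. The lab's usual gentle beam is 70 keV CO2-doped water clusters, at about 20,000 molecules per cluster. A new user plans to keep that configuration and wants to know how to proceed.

The usual beam here is already water, which shows grey-matter cholesterol clearly. Trouble arises when gentleness leads someone to 70 keV Ar/CO2. In low-dose, positive-mode work on dried mouse brain, that beam gives less m/z 369 than 40 keV C60 and almost none in cerebellar grey matter. C60 also misses grey matter in some labs. Neither is involved here.

1. Load the standard water settings, because their energy and cluster size suit this measurement.
2. Select positive mode and m/z 369, the ion that cholesterol forms through water loss.
3. Choose fresh areas of cortex, so that earlier exposure does not affect the signal.
4. Apply about 1e12 ions/cm² to every area, so that both housing groups are measured alike.
5. Compare equivalent cortical regions as relative signals, because counts are not absolute concentrations.
6. Keep the same beam for the entire series, since it is already the right starting choice for cortex.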